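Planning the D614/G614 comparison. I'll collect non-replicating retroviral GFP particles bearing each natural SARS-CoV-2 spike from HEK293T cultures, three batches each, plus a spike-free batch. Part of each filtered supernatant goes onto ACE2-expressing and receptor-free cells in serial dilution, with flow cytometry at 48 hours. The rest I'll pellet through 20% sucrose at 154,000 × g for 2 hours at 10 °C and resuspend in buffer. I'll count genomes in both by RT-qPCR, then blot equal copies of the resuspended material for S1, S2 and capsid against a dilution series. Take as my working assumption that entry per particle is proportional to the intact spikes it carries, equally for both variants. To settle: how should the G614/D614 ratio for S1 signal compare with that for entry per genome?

Let's write down the two quantities. Entry per genome is a shared constant times intact spikes per particle, and S1 per genome estimates that spike content. The constant cancels when we divide G614 by D614, so we need to ask whether the blot represents what the cells received.

We measure entry before the spin and S1 after it, and S1 is held noncovalently. Could pelleting strip more from D614? To inflate the ratio twofold, it would have to remove half of D614's remaining S1 while sparing G614. Yet the drag on a spike during sedimentation is, roughly, well under a piconewton, too little to pull it apart. Packing and resuspension may do some damage, but two hours at 10 °C adds little to the time already spent at 37 °C in culture. We should mainly be removing S1 that had already been shed, which is what we want. Counting genomes in both fractions corrects for particle loss.

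Next, the blot counts S1 subunits, including any on partly shed trimers or uncleaved spike if we include that band. If D614 had many partly shed, inactive trimers, its S1 band would overstate its intact spikes, and the entry ratio would exceed the S1 ratio. That would need a substantial, unequal population of such trimers. Losing S1 destabilises the rest of the trimer, which should limit their accumulation, so we can treat this as a secondary correction.

Under your assumption, we expect the two G614/D614 ratios to be approximately equal, and probably both above one because G614 retains S1 better. Fourfold more S1 per genome would predict about fourfold more entry per genome, using dilutions where GFP-positive cells scale with input and subtracting background. The S2 ratio may be smaller, since S2 stays on the particle after S1 leaves.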